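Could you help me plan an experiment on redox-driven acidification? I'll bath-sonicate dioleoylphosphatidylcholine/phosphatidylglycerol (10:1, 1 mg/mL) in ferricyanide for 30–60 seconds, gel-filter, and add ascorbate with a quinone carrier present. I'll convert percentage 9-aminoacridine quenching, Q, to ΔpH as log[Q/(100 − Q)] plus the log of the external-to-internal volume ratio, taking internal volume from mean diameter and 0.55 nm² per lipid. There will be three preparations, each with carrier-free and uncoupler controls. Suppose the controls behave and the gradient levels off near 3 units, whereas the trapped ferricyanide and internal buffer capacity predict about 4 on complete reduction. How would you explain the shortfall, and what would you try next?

The quinone is reduced by ascorbate outside, crosses the bilayer as the quinol, and releases protons inside as it reduces ferricyanide. Your 4-unit prediction assumes that this goes to completion and that every proton stays in. The measured plateau instead marks the point where proton delivery no longer outpaces loss.

The most likely explanation is therefore leakage combined with slowing delivery. As ferricyanide is consumed and the interior acidifies, quinol oxidation slows, while the growing gradient drives protons out as fast as counterion movement allows. Check also that your buffer calculation includes ferrocyanide, which begins to take up protons around pH 4 and below.

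Brief bath sonication leaves mixed sizes and some multilayered vesicles, so could the calculated volume be responsible? Extra layers reduce the trapped volume per lipid, which would make you underestimate the gradient. However, the volume enters as a logarithm. A plausible twofold or threefold error shifts the result by roughly 0.3–0.5 units, whereas the whole shortfall would require a tenfold error. Geometry could contribute, and it makes your 3 units approximate, but it is unlikely to be the main explanation.

Next, follow ferricyanide reduction at 420 nm alongside the quenching, using a more concentrated sample if necessary and correcting for scattering. The initial ferricyanide content also gives you the trapped volume directly. If much remains at the plateau, delivery is limiting, and more carrier should raise the gradient. If it is all reduced, protons have either escaped or been buffered. Keep recording after reduction ends, because the rate at which fluorescence recovers estimates the leak. A substantial recovery points to proton loss, while a stable plateau after complete reduction points to extra buffering or calibration. Imposing known pH jumps on the same vesicles will put the quenching on an empirical scale.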